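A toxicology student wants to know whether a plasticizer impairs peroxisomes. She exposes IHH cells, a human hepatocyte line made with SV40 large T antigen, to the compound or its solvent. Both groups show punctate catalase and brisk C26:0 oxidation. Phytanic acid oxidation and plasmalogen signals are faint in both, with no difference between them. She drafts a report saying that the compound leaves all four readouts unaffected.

**1. Why are two signals faint even with solvent alone?**

IHH lacks PEX7, which delivers proteins bearing peroxisomal targeting signal 2 (PTS2). Enzymes required for phytanic acid α-oxidation and plasmalogen synthesis therefore remain cytosolic. Both pathways were already crippled, leaving little for a toxicant to inhibit.

**2. Why did her other readouts give no warning, and what would?**

Catalase travels by PTS1, and β-oxidation is preserved in this line. She should stain thiolase and catalase together, with HepG2 alongside. Diffuse thiolase with dotted catalase identifies selective PTS2 failure, and a blot showing only thiolase precursor supports it. Her own culture needs this check because the defect is known from just one stock.

**3. How should she redo the exposure?**

She should assess PTS2 import and α-oxidation in HepG2 or control skin fibroblasts, and plasmalogens in the fibroblasts. HepG2 may itself contain very little plasmalogen. Before relying on it, she must compare its ratio of C16:0 dimethylacetal to C16:0 methyl ester with that of fibroblasts in one assay.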